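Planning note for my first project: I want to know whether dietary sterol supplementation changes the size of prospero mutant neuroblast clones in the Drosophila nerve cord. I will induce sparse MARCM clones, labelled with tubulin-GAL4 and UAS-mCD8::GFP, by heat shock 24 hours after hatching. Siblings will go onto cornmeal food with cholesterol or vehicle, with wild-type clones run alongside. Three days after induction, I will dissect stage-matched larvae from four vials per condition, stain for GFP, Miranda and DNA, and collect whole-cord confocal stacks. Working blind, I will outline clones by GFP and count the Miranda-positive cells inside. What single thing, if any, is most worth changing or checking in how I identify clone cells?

The main danger in identifying these cells would be a label that depends on cell fate. Cells lacking prospero fail to differentiate and retain neuroblast features, so a neuronal or neuroblast driver could reveal different fractions of mutant and wild-type clones. Tubulin-GAL4 is active in both progenitors and neurons, however, and labelling depends on losing GAL80, so your outline should capture the clone whichever fate its cells adopt.

Inherited GAL80 protein could delay labelling after recombination. That matters most in the first day or two, and three days of turnover and dilution by division should leave proliferating clones well labelled. The earliest-born neurons in wild-type clones might be dimmer, but they are Miranda-negative and would not enter your count.

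Boundaries deserve some thought because mCD8::GFP marks membranes and Miranda is often cortical, so signal from an adjacent normal neuroblast can touch the clone edge. Your confocal stacks and DNA stain let you assign each nucleus to its surrounding GFP and Miranda signal. An occasional ambiguous edge cell is a small error against the many Miranda-positive cells expected in a mutant clone, and blinding keeps those judgements from favouring one diet. Expanding clones could also merge, but sparse induction makes that uncommon, and whole-cord stacks let you follow each through its full depth.

Finally, Miranda marks the neuroblast-like population, so it will miss most cells in a wild-type clone. In prospero clones, that population is the overgrowth you want to measure, while the wild-type clones show whether cholesterol also alters normal progenitor numbers. Because GFP defines membership independently, you are not using the phenotype to decide which cells belong.

None of these risks is likely to create or conceal a dietary effect. I would leave your identification method unchanged and go ahead as planned.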